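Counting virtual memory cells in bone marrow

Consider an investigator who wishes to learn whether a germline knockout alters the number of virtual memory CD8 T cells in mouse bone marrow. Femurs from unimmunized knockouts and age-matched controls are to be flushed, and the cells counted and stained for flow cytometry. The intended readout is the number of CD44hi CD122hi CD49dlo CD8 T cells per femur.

A single gate does not guarantee a single population. In the spleens of unimmunized C57BL/6 mice, these markers enclose a distinct Ly49+ subset whose requirements differ from those of its Ly49− neighbors. A gene deletion can reduce one subset without detectably affecting the other, or raise one while lowering the other. The overall count may then understate the effect or point to the wrong cells.

This behavior has not been established for marrow or for germline knockouts, and even splenic results vary between laboratories. The investigator should therefore test its importance on a few animals of each genotype before committing the full cohort.

Anti-Ly49C/F/I/H is added in an otherwise unused channel, and the usual gate is drawn on live singlet CD8 T cells. Each animal's gated count is multiplied by its own Ly49-negative proportion to give Ly49− cells per femur. The knockout-to-control ratio is then calculated from these values and from the original counts.

When the ratios support the same conclusion, the original readout can stand. When they differ materially, stain the entire cohort for Ly49 and tabulate positive, negative and total cells per femur.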